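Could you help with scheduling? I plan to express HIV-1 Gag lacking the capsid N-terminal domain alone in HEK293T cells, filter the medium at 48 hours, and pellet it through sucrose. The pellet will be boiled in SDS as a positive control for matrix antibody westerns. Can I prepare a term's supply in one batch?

Yes, probably from one harvest, although your plan resembles a risky one. A spin gathers everything that sediments, so crediting it all to one structure exaggerates that structure's abundance. This mutant can give a heavy band with no recognizable particles, probably because Gag leaves on membrane scraps. Anyone claiming that the domain is dispensable for assembly would need electron microscopy.

You, though, need only denatured protein containing matrix. Boiling in SDS dismantles particles and scraps alike, and either supplies the same antigen.

Make the batch as planned. Blot a dilution series, choose a load that gives a clear, unsaturated band, and freeze enough single-use aliquots for the term.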